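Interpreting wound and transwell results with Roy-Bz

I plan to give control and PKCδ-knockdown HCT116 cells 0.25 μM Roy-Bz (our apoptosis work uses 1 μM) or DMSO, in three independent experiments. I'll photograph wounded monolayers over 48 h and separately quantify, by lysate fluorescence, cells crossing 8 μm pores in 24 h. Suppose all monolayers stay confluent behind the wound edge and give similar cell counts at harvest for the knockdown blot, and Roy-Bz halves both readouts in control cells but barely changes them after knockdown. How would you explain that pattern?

Roy-Bz activates PKCδ and can cause apoptosis, so treated cultures might simply contain fewer cells. Knockdown would also protect against that loss, so the knockdown comparison alone would not cancel it. However, halving both readouts by killing or growth arrest would require a substantial cell deficit. At a quarter of the apoptosis dose, the monolayers remain confluent and give similar counts after 48 h, which argues against such a deficit. Cells in the transwell are sparser and could be more sensitive, but their exposure is half as long, and the effect matches that in the intact monolayers.

Lysate fluorescence also assumes equal signal per cell in treated and DMSO samples. The drug would have to halve that signal to explain the result, and this would still leave the photographed delay in wound closure unexplained. The two assays measure movement differently, making a shared detection artefact unlikely.

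The best explanation is therefore that 0.25 μM Roy-Bz inhibits HCT116 migration through PKCδ, by about 50%, without appreciable cell loss. With each line compared against its own DMSO control, the near disappearance of the effect after knockdown indicates that the response largely requires PKCδ, as expected if the drug acts by activating it.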